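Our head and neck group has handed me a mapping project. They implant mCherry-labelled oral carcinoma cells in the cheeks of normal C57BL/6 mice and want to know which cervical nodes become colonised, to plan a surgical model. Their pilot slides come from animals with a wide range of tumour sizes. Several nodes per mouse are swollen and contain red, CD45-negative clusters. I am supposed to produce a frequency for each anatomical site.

Could I end up mapping drainage instead of colonisation? mCherry is foreign to these mice. Its relative tdTomato gets trapped on follicular dendritic cells downstream of a tumour, even in nodes free of cancer. Those cells are clustered and CD45-negative, just like the pilot hits. Swelling could simply be an immune response.

That knowledge rests on a single mammary model, so I must check it for mCherry. I will cut at least three spaced levels per node and overlay the reporter with DAPI, IgD and CD21/35. Red lacework matching a CD21/35-bright network in an IgD-outlined follicle goes into its own column and stays out of the tumour count. Adjacent CD169 and LYVE-1 stains will help me dismiss debris in sinus macrophages.

A site is positive only if it meets my preset cutoff for intact, nucleated, marker-negative cells filled with mCherry. I will read coded slides and take z-stacks where follicles confuse things. Finally, I will calculate frequencies among mice with comparable primaries and ask for future harvests at one tumour size.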